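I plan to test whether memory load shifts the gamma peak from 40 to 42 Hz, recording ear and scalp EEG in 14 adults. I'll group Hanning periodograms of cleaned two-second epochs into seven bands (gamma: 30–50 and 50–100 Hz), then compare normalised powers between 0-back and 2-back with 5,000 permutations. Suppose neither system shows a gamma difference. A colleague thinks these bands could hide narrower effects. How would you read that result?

Your hypothesis concerns where a peak sits, whereas your test measures how much power falls within a band. A peak at 40 Hz and a peak at 42 Hz both lie well inside 30–50 Hz. If the peak moves without changing size, the power lost on its lower side is regained on its upper side, and the band total stays essentially the same.

Could enough spill across the 50 Hz boundary to reveal the shift? For a peak a few hertz wide, almost none would, since its centre is still 8 Hz away. A very broad peak might move a little power across, but you could not distinguish that from a change in amplitude. Normalisation and 5,000 permutations cannot restore information that has already been summed away. Agreement between ear and scalp EEG offers no reassurance either, because both pass through the same banding.

The recordings themselves can do better. Two-second epochs give frequency bins 0.5 Hz apart, with an effective resolution of roughly 1 Hz after the Hanning window, which is fine enough for a 2 Hz shift. Keep the unbinned spectra, average them within each person and condition, and fit and remove the sloping background. Then estimate peak frequency in a prespecified range, such as 35–47 Hz, and run the paired permutation test on those estimates. First check that individuals have a discernible peak, since scalp gamma is often weak and overlaid by muscle activity. Report the mean shift with its confidence interval, so that you can see whether 2 Hz is excluded.

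Your colleague is right. The null result would mean only that you detected no change in broad-band gamma power, which is expected whether or not the peak moves from 40 to 42 Hz. To answer your question, test peak frequency directly.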